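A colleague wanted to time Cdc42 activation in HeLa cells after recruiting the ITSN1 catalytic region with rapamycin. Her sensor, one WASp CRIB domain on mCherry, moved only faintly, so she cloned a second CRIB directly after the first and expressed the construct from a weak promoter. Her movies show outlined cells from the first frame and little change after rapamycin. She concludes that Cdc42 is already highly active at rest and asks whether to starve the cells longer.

She should rebuild the sensor first. Two adjoining WASp CRIB domains settle on the plasma membrane before stimulation, even with a weak promoter, so the outline does not establish high Cdc42 activity. The added avidity probably also leaves less room to respond. She should place the fluorescent protein between the domains, or fuse one domain to dimericTomato. Both partly prevent prelocalization and relocate better than a single domain. Since the evidence for prelocalization is qualitative and limited to one construct, she should image each replacement at rest beside free fluorescent protein and reject any with a strong rim.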